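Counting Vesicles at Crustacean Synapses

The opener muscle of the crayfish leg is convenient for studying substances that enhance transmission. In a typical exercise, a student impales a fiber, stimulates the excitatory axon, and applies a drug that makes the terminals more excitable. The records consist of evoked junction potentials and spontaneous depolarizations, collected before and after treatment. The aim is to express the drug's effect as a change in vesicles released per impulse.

Spontaneous depolarizations arise when vesicles fuse without a stimulus. Usually each represents one vesicle, but hyperexcitable terminals may discharge several together. Tetrodotoxin or calcium withdrawal can suppress the largest events and still leave an inflated average, so dividing the evoked potential by that average undercounts release.

A safer unit comes from stimulated release made scarce. With tetrodotoxin absent, adjust calcium downward, independently for every treatment or genotype, until about 80% of suprathreshold stimuli fail. Roughly nine tenths of the remaining responses are then unitary. Gather about 100 at the correct latency and plot their amplitude distribution. Its first peak above the failures is centered on the quantal size, q.

Quantal content in ordinary saline is approximately V/[q(1 − V/D)], where V is the mean evoked amplitude and D is reversal potential minus resting potential. Both salines must give similar resting potentials and input resistances.

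Support for multivesicular spontaneous release is indirect and derives from flies. In crayfish, test whether the peak survives further calcium reduction unchanged. If spontaneous amplitudes agree with it, they may be used.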